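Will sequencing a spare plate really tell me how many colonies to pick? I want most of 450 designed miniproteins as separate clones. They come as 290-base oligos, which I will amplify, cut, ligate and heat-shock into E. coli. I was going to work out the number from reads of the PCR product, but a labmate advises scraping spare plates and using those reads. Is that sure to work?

Best answer: Yes, it will expose the skew that cloning adds and give you a better, though approximate, number. Without it you have a best case. Even with equal-length inserts, recovery lands anywhere from about ten points to nearly half the pool below the PCR-based prediction. The check cannot bring depleted designs back, and extra picking finds few of them. Scrape many more colonies than you will pick, sequence their plasmids, and simulate draws, scoring unseen designs as lost and allowing for bad clones. If that meets your goal, pick from the remaining plates. Otherwise, reclone and check again.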